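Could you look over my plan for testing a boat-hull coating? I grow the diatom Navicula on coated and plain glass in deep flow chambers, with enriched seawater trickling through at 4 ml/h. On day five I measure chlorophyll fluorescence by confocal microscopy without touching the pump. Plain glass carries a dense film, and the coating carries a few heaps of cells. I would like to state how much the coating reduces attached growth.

Diatoms sink, and a trickle can leave them resting on a coating they never gripped. Counting those heaps would undersell your coating.

Flush before imaging. Using spare plain-glass chambers, increase flow until drifting stops and the signal plateaus without tearing the film. Give every chamber that same rate and duration with your usual medium at growth temperature. Image identical fields before and after, since the loose share cannot be predicted. Confirm that retained cells are alive with a viability stain suited to diatoms, then compare surfaces using those cells.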